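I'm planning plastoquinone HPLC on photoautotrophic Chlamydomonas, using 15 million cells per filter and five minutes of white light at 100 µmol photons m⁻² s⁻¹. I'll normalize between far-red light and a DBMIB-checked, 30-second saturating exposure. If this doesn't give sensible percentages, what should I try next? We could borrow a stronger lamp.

Compare the clocks before changing the lamp. Your sample runs ten times longer than the standard meant to bracket it. A quick standard can exhaust everything within immediate reach and still miss material that arrives slowly.

In Chlamydomonas that material is probably plastoquinone exchanging from storage. Expect about half the total to be reduced in your reference and up to about two-thirds in your sample. The resulting score would look like a failed calibration, and you could waste weeks on brighter lamps.

DBMIB agreement supports saturation of the fast pool, but doesn't make it a ceiling. Report the reduced fraction of total plastoquinone first (plastoquinol signal without, divided by signal with, 5 mM NaBH₄). Keep the normalized figure as an index, even above 100%. If it overshoots, run a time course from 30 seconds to five minutes, tracking total plastoquinone per cell to help distinguish recruitment from synthesis.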